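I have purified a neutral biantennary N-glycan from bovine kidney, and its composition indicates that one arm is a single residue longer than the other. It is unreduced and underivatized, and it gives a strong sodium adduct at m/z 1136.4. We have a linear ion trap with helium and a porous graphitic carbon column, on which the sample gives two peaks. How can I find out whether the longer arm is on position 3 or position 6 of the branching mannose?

Make the same diagnostic fragment in two orders, and judge each spectrum against the reference for its own route.

1. Isolate the sodium adduct and use 30–40% normalized collision energy. Remove the core GlcNAc residues to obtain the C ion, then remove the shorter arm. The branching mannose is now the reducing sugar, where cross-ring cleavage mainly occurs. Both cuts are needed, because a still-branched residue shows little of the diagnostic losses.

2. Record that the arm came off last. Fragment this ion and measure the losses of 60, 90 and 120 Da.

3. Compare them with 4 : 6±1 : 1±0.5, the pattern for a longer 6-arm by this route. Assign a longer 3-arm only if the 90 Da loss is at least five times each of the others. Picking the tallest peak fails here, since the 90 Da loss leads for both isomers.

4. Start again from the intact glycan, removing the shorter arm first and the core last. A longer 6-arm should now give 5 : 3.5±1 : 1±0.5, so the ratio of the 90 Da loss to the 60 Da loss falls from about 1.5 to about 0.7. A longer 3-arm should keep its fivefold dominance.

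5. Suspect a mixture if the 90 Da loss exceeds its route's range without becoming fivefold dominant. Never subtract the core-last pattern from an arm-last spectrum, which would invent a 1→3 share of around 30%. Even a good match cannot rule out a minor isomer.

6. Collect each chromatographic peak, leave it for six hours at room temperature, and reinject it. If each regenerates the same pair, the peaks are behaving as anomers of one isomer.

The ratios are empirical, and the evidence for the route effect is limited. Run a glycan of known structure through both orders on your instrument, and apply these values only to sodiated, unpermethylated ions.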